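When you map protoporphyrin IX (PpIX) under a surgical microscope's filtered lamp, the 600–720 nm background may rise with wavelength, even though tissue autofluorescence falls. This applies to the Zeiss Pentero with Blue 400, though how often and how steeply is not established. A background forbidden to rise would then fit poorly, probably widening uncertainties and underestimating weak PpIX.

A likely cause is white light leaking through the excitation filters, although room light, detector response or blood absorption could also tilt the spectrum. Allowing either slope is cheap whichever is responsible, so make it your default on other filtered-lamp microscopes too.

One way is to fit each pixel as

F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60,

where Pₖ are photoproduct spectra and b₁ takes either sign. To choose a background model, record PpIX-free blanks, including glints, add a weak PpIX spectrum, and see which model recovers it best. A non-increasing background remains right if freely fitted slopes are flat or falling everywhere.

Use spectral fitting. With hyperspectral imaging on the Pentero, it suppresses false signal from surface reflections, and in cortex-like phantoms it detects roughly tenfold less PpIX than 620–650 nm band integration. The free slope's share of that gain is unknown. In surgical fields, band integration can localize even strong PpIX poorly.

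In phantoms on this system, the detection limit rises about thirtyfold between 1% and 10% blood, so no single concentration cutoff matches it. Instead, estimate each pixel's coefficient covariance as s²(AᵀA)⁻¹, where A is the design matrix and s² is the residual variance. Compute the 99.99% confidence half-width h for a, and set overlay opacity to 1 − h/a when a exceeds h, and zero otherwise. This shows visibly less phantom background than concentration-scaled opacity. It also hides about half the PpIX-containing pixels near the detection limit, so transparency does not prove absence.

For concentrations, divide by Rx·Rm^−0.7, using white-light reflectances at 465–485 and 625–645 nm respectively, and limit the factor to 0.2–10. Calibrate the correction and concentration scale on your instrument using known phantoms. In phantoms with detectable PpIX and at least 1% blood, the correction reduces average disagreement with a contact probe from nearly half to about a third. It does not improve detection.

Above all, let the background slope take either sign, and judge detection by each pixel's fit uncertainty.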